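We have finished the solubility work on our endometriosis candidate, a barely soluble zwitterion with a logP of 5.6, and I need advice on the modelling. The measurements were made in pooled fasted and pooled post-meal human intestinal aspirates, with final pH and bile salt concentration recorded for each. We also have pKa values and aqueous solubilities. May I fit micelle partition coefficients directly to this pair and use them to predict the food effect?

Yes, fit them directly. The concern with lipophilic zwitterions arises in standard FaSSIF and FeSSIF, whose missing fatty acids can make fasted solubility look about twice as high and the food effect too small. Your aspirates already contain native fatty acids and cholesterol, so there is nothing to add back.

Estimate the neutral and ionized coefficients using each fluid's recorded pH and bile salt level. Inspect the residuals, especially for the fasted fluid, then simulate both prandial states. Compare the prediction with fasted clinical exposure once you have it.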